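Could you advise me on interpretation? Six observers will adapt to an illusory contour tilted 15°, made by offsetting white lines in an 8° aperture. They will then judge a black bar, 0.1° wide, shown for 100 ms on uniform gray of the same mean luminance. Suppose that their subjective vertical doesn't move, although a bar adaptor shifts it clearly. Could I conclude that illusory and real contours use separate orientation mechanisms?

You would be crediting one difference when the design contains two: the kind of figure, and what lies behind it. An aftereffect is weaker when its test has a different backdrop from its adaptor, perhaps because what adapts is specific to the setting. Here observers adapt to a field of lines and are tested on an empty one. That pushes transfer toward zero, so a null wouldn't establish separate mechanisms.

Background similarity contributes to the tilt aftereffect even when mean luminance is equal, and transfer that is almost absent on gray can be reliable among lines. Copy the inducers, field luminance and aperture into the test, remove the offsets, put the lines midway between their former positions, and draw the bar on top. To control for intersections, add a version with a clear strip 0.5° wide, jittering the line ends by up to 0.3°. Expect much less than the bar-to-bar effect even then. Subtract each background's own unadapted baseline, and compare these shifts within observers against those on gray and on short orthogonal lines.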